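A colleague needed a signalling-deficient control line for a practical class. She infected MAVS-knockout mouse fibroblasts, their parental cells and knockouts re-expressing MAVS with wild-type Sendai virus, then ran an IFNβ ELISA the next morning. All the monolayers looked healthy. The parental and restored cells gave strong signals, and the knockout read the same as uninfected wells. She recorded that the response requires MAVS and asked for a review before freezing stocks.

Testing a knockout with wild-type Sendai alone is common practice, and its weakness is that interferon can look normal when a partial contributor to RIG-I signalling is missing. That matters when equal responses are used to call a protein dispensable. Her knockout lost the response, so the assay plainly detected the defect, as expected for a core component. Recovery on restoring MAVS ties the loss to the intended gene. Her conclusion stands without additional viruses or readouts, and she can freeze the line for the class.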